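Panning is meant to find antibody-like proteins that bind cell surfaces. Cultured cells also lay down matrix, however, and clones that stick to it are harvested as hits. Each round therefore begins by removing those clones on cell-free matrix.

NMR of the brain pigment neuromelanin likewise picks up loosely attached compounds, whose peaks seem to be the pigment's until repeated extraction washes them out. In both cases, a bystander's signal is assigned to the target.

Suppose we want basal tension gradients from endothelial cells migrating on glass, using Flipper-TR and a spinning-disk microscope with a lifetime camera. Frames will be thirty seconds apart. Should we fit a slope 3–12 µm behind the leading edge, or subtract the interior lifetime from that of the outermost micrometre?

The subtraction relies on a border zone, where bystanders most easily enter a reading. Here upper membrane takes the place of the matrix or loose compounds. It reads about 0.25 ns higher than glass-adhered membrane, probably creating the 1–2 µm high-lifetime rim seen confocally even at stalled edges. Suspect it on this instrument too, where it would exaggerate or fabricate a gradient. Since it cannot be stripped from living cells, choose the slope, which follows the long decline beyond the rim.

1. Profile protruding and retracting edges in 0.5 µm bins.
2. Check that the retracting profile flattens by 3 µm, and otherwise move the cutoff inward.
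3. Fit from the cutoff to 12 µm, expecting little slope at the rear.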